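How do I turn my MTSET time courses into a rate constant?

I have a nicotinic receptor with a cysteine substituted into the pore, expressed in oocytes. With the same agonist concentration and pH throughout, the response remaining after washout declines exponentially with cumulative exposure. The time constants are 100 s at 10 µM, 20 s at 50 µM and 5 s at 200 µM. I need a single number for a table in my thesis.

Such exponentials arise when reagent in constant excess modifies a steady fraction of the remaining channels each second. A single second-order constant misleads if the rate levels off with concentration, as can happen at millimolar levels when cysteine exposure apparently becomes limiting. That would appear as a positive intercept in a plot of τ against 1/C.

Your product of τ and C is the same at all three concentrations, so the intercept is negligible. Use k = 1/(τC), which gives 1,000 M⁻¹ s⁻¹, and report the pH and agonist concentration alongside it.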